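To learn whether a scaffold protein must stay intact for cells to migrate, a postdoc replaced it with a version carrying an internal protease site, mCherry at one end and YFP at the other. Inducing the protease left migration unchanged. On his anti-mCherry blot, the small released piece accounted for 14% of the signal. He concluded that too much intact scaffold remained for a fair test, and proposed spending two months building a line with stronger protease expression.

The rebuild depends on 86% of the scaffold being intact, which this blot does not establish. Released mCherry can give far less signal per molecule than the fusion, making cleavage look several times smaller than it is. His cells may be migrating with most of their scaffold already cut.

He should first blot those lysates with anti-GFP and calculate product/(product + intact) for the YFP side. Because his question concerns surviving scaffold, he should also load induced and uninduced lysates equally and divide the induced full-length signal by the uninduced one. That gives the fraction remaining without relying on fragment detection, although any degradation also lowers it. A large drop with little product gained suggests under-detection. He should then confirm with a transfer-free measurement, such as FRET loss scaled between intact and fully cut controls, if his construct shows FRET.

This bias has been examined in few setups, so no borrowed multiplier can replace these checks. If they show little cutting, the rebuild makes sense. If they show extensive cutting, he should reconsider how much intact scaffold migration needs.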